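A carboxylase assay is supposed to reveal enzyme activity through the accumulation of a product joined to coenzyme A. In hot crude extract, that link can be cleaved so quickly that little product builds up. Chromatography misses the freed acid, and the enzyme appears to be missing.

More generally, when detection depends on a form that decays during the procedure, a blank result can come from something that was really there.

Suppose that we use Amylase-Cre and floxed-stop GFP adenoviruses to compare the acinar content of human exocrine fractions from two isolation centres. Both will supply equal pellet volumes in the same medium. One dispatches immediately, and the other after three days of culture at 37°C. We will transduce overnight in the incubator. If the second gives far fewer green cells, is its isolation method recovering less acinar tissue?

Both fractions spend time under conditions that let the identifying feature decay, and the longer wait should erase more of it. Amylase promoter activity is the counterpart of the coenzyme A link: once warm cells become duct-like, our method overlooks them. Both fractions will read low, especially the second, and we could condemn a sound isolation method.

The enzymologist can follow the breakdown product, whereas we must preserve the starting state. Cold maintains acinar differentiation and still allows adenoviral transduction, raising overnight labelling to nearly 30%. Even then, the green fraction is not an absolute measure of purity.

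1. Obtain both fractions on isolation day, or arrange equal cold holds in serum-containing medium.
2. Wash, and add each virus at a multiplicity of 100 in cold serum-free medium.
3. Incubate overnight at 4°C.
4. Wash, transfer to 37°C with 5% serum, and count green cells per nucleus after five days.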